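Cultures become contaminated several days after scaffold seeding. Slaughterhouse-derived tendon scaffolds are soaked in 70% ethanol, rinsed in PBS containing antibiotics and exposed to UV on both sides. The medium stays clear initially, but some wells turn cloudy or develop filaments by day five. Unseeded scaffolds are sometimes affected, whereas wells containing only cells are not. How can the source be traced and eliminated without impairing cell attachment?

The tendon is most likely carrying organisms through your treatment. Ethanol does not kill bacterial spores, UV reaches only the surface, and antibiotic rinses can delay growth while missing fungi, which the filaments suggest. Contaminated rinse solutions or instruments are the next suspects, since cell-only wells never meet them.

To trace it, incubate minced scaffold taken before ethanol, after ethanol and after final handling in antibiotic-free tryptic soy broth at room temperature and thioglycollate at 30 to 35°C for 14 days. Include each rinse solution and a sterile dummy carried through the same handling. Growth from treated tissue alone implicates the tendon, while a positive rinse or dummy means replacing solutions and autoclaving tools.

For treatment, agitate thin, final-size scaffolds in fresh 0.1% peracetic acid with 4% ethanol for two hours, with suitable ventilation. Wash at least three times in sterile PBS until peroxide strips read negative, then soak overnight in serum-containing medium to help attachment. Compare attachment at 24 hours with your current scaffolds. Collecting tendons cleanly, transporting them cold and trimming exposed surfaces will reduce the starting load.

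Discard affected plates, clean the incubator and hold each new batch until its test pieces stay clear. If contamination persists, gamma irradiation at 15 to 25 kGy is the fallback, although it can weaken collagen.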